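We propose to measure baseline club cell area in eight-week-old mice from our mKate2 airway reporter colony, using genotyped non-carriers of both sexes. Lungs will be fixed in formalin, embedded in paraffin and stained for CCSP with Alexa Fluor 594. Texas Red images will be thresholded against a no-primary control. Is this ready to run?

I paused at the pairing of a red reporter colony with a red stain, since a molecule can stay detectable after treatment that kills the tissue around it. Drugs in pigmented rat eyes, for instance, largely remain measurable after brief formalin fixation, for reasons not established. Similarly, mKate2 can still fluoresce in dewaxed paraffin sections, where it would pass through Texas Red filters and enlarge the apparent stained area.

That requires the protein to be there before fixation, however, and your animals do not carry the gene. Their lungs have no reporter to preserve, and your no-primary control already covers ordinary background. Keep Alexa Fluor 594, set the threshold as proposed, and go ahead.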